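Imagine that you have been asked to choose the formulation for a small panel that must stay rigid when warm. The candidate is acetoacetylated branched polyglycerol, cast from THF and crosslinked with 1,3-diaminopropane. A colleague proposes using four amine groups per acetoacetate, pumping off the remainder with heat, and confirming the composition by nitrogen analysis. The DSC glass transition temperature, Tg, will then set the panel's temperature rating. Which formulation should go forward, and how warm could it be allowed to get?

That recipe would give you a needlessly low rating. In these networks, a large excess of diaminopropane lowers Tg, and pumping it off does not undo the loss. Nitrogen still comes out near one per acetoacetate, so the analysis would falsely reassure you. Our usual choice is a longer diamine, such as Jeffamine D230, whose Tg plateaus, but that costs roughly 50 to 70 °C. Your panel needs the heat resistance. Keep diaminopropane, cut it to 1.2 amine groups per acetoacetate, and set the rating safely below that stripped film's Tg.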